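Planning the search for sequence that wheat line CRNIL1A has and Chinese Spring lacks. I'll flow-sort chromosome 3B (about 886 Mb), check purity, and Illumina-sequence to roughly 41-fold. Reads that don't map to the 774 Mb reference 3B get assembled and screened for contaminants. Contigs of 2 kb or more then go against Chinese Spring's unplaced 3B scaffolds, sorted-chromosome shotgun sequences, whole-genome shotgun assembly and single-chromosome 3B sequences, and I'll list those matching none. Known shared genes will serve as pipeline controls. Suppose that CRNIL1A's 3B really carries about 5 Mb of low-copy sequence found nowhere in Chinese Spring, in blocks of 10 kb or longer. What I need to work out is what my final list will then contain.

Reads from inside the novel blocks have no counterpart in the reference, so they will fall into the unmapped pool. At roughly 41-fold coverage, low-copy sequence assembles well, and blocks of 10 kb or more should mostly give contigs above the 2 kb cut-off. Some sequence will be lost at block edges, short repeats and dips in coverage.

The main question is the roughly 112 Mb of 3B missing from the reference. Reads from those regions will also fail to map, and could greatly outnumber the novel ones. However, their contigs then face four more Chinese Spring datasets, and a shared stretch of at least 2 kb would have to be missed by all four to survive. That should be rare. The known shared genes will check that this subtraction works.

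Other wheat chromosomes carried through the sort should add little. Even 10% contamination, spread over the rest of the genome, gives only about 0.2-fold coverage as a rough estimate, far too thin to assemble low-copy contigs of that length. The contaminant screen handles foreign DNA.

The truly novel contigs will pass every comparison, because Chinese Spring has nothing for them to match. The final list will therefore contain most of the 5 Mb of CRNIL1A-specific sequence, probably as several hundred to a couple of thousand contigs of 2 kb or more, with few false entries and with the shared control genes absent.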